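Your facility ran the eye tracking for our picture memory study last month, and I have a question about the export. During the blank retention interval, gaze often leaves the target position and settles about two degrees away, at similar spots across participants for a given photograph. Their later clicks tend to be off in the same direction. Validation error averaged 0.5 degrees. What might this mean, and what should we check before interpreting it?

Gaze may be tracking the remembered location as it drifts towards landmarks in the photograph. Two degrees is well beyond your validation error, but check two alternatives.

The first is a pupil-size artefact, since switching to a blank changes brightness and can shift estimated gaze. See whether the offset follows pupil diameter and points the same way for all photographs. Discrete saccades in picture-specific directions, with matching clicks, argue against this or calibration drift.

The second is that gaze and clicks both drift towards the screen centre or a salient object. Subtract the average offset for each photograph and target, then test whether gaze still predicts clicks trial by trial.

Looking elsewhere could also cause the click error, so next time compare free viewing with enforced fixation, using a luminance-matched blank.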